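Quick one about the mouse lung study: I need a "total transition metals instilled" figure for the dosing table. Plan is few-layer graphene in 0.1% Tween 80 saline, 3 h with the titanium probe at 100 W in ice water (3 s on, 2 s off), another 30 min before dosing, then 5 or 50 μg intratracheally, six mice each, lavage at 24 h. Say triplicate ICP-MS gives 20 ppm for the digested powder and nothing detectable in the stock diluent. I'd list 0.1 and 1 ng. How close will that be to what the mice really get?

Your arithmetic is right for the powder, but neither sample you measured has touched the probe, whereas the dose gets 3.5 hours with it. Cavitation erodes the tip, shedding titanium, itself a transition metal, plus vanadium if it is the usual Ti-6Al-4V alloy. Ice and pulsing limit heating but don't stop erosion.

Assuming a 50 μL instillation, just 20 ng/mL of probe metal would double your higher figure. That is only 0.2 μg shed into a 10 mL batch. Hours of sonication could plausibly give 1 to 100 μg/mL, as a rough estimate depending on volume and tip wear, or 50 to 5,000 ng per mouse.

A sonicated vehicle control wouldn't cancel this from a total dose, since the mice still receive the metal. It may not even match, because suspended solids can alter erosion and carry debris. The tenfold ratio between doses would also fail if you sonicate them separately.

Your 0.1 and 1 ng will probably be far too low, plausibly by a hundredfold or more, so label them as powder-derived only. For the total, run ICP-MS on each final suspension, drawn as you would dose it after the last sonication, using a digestion that dissolves titanium. Measure identically sonicated vehicle too, and give it to your controls.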